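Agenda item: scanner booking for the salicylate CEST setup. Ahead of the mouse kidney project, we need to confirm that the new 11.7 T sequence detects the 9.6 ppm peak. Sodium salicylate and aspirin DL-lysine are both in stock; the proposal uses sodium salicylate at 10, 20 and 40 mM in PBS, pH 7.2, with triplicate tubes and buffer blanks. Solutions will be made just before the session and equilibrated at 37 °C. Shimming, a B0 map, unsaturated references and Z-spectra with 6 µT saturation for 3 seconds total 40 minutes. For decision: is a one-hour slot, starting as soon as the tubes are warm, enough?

The signal near 9.6 ppm comes from salicylate's phenolic proton, which is hydrogen bonded to the neighboring carboxylate. In aspirin that position is acetylated, so a fresh solution of aspirin DL-lysine would need to hydrolyze before giving its full signal. The proposal uses sodium salicylate, in which the proton is present as soon as the salt dissolves. Making the solutions just before the session therefore adds no waiting time.

Apart from salicylate itself, the tubes differ from the blanks by a little extra sodium and ionic strength, neither of which creates a peak at that offset. The pH affects exchange, but it is specified as 7.2 throughout. Tube position can shift the local field, which the shimming and B0 map address. At 11.7 T the peak lies about 4,800 Hz from water, while 6 µT corresponds to about 255 Hz, so direct water saturation should be small in PBS and will appear in the blanks too. Three seconds of saturation should give a clear effect at these concentrations.

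The tubes may cool in the bore, altering the exchange rate and peak amplitude. That would matter for measuring an exchange constant at 37 °C, but salicylate remains detectable at room temperature, and the purpose here is detection. A dip at the expected offset that grows from 10 to 40 mM and is absent from the blanks would answer the question. The 40 minutes already include shimming, mapping and references, and warming happens before the slot begins, leaving 20 minutes for loading, positioning and minor delays.

One hour is enough. Book the slot and run the sodium salicylate tubes as proposed.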